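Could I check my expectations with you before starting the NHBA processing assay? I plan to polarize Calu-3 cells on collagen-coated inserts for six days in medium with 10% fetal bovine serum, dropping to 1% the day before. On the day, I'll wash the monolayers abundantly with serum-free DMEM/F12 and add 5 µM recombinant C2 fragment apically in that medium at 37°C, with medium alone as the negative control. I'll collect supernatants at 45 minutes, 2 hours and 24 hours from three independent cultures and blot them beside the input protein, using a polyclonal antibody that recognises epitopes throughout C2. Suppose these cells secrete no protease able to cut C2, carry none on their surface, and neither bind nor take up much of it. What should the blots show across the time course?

If the cells neither cut nor remove C2, I need some other source of proteolysis or loss before I should expect the band to change.

The first source I think of is the bovine serum, which contains proteases and their precursors, and a trace of enzyme has a long time to work in 24 hours. But the serum drops to 1% a day beforehand, the monolayers are washed abundantly, and the assay medium contains none. As a rough estimate, three washes each leaving a twentieth of the liquid would take that 1% to about one part per million. Serum also carries a large excess of protease inhibitors. Whatever remained would have to cut a visible share of 5 µM substrate, which seems unlikely.

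I also consider a protease carried in with the recombinant protein, or released by dying cells. A well-purified preparation and a healthy monolayer over one day should supply little of either, and nothing here suggests otherwise. The medium-only control would not reveal an unstable preparation, so C2 incubated without cells for 24 hours is a cheap companion lane, but I would expect it to stay intact.

Could the band fade without being cut? Adsorption to the insert matters for very dilute proteins, but 5 µM is roughly tens to a hundred micrograms per millilitre, well above what that small surface should deplete. A tight monolayer should also keep nearly all of it on the apical side.

I therefore expect a band at the same position as the input C2, at about the same intensity, at 45 minutes, 2 hours and 24 hours in all three cultures. No new smaller bands should accumulate, and any minor species already in the input should stay unchanged. The medium-only lanes should be blank. Because the antibody recognises epitopes throughout C2, substantial cleavage would be unlikely to go unseen.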